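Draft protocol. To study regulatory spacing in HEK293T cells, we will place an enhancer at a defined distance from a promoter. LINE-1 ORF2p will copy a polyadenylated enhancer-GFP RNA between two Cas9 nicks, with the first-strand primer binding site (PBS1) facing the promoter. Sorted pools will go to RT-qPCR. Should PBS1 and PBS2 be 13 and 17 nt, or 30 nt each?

Comments. The spacing depends on a short pairing fixing where copying begins. When an enzyme prefers another part of its template and accepts mismatched primers, it can start there and carry in extra sequence. ORF2p probably does this on the poly(A) tail, at the very end that sets your distance. Those cells still glow, so you would credit one spacing with the output of a mixture.

Take the second design. A 13 nt PBS1 can give only about 50% clean reads while PBS2 exceeds 95%, though the figures vary by locus.

1. Make both sites about 30 nt, aiming for roughly 80% clean at PBS1 with similar efficiency. Avoid 50 nt, which lowers efficiency.
2. Sequence each junction separately, retaining products tens of bases longer or up to 80 bp shorter.
3. Establish the indel-free fraction at PBS1 before interpreting expression.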